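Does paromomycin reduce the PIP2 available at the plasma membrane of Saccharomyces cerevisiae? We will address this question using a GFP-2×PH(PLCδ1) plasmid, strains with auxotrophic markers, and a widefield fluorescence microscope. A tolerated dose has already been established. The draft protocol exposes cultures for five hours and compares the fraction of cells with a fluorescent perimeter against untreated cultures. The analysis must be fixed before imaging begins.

The draft comparison could miss real binding, because the probe probably outcompetes an aminoglycoside when PIP2 is plentiful. We will instead test cells with a partly reduced supply.

Reporter strains carrying inducible myristoylated p110α or kinase-dead enzyme, both free of kanMX, will grow in raffinose and receive 2% galactose for five hours, with or without paromomycin. Analysis will proceed only if active enzyme alone gives intermediate labeling. Otherwise, induction will be adjusted.

The endpoint, in percentage of cells labeled, is (active untreated − active treated) − (dead untreated − dead treated). Sequestration predicts a positive value. A pilot will set sample sizes, with over 100 cells per group in at least three experiments. Membrane spots will be scored separately.

Without the probe, we will test whether soluble p110α or PLC1 overexpression increases growth inhibition relative to controls on the same galactose medium. Congo red should show no such interaction.

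Neomycin at 5 mg/mL will be the reference, as it is the only compound supporting this design. Agreement will indicate reduced availability, while distinguishing sequestration from depletion will require total PIP2 measurements.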